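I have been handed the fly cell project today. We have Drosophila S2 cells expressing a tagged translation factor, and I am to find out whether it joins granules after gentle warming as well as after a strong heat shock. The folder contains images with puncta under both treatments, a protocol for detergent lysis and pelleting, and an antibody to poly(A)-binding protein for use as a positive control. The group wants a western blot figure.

What would an empty pellet lane tell me? The factor might never have entered granules, or it might have dropped out in my lysis buffer. That loss is most plausible after gentle warming, so it could create exactly the difference I am looking for. My positive control won't protect me, because poly(A)-binding protein can pellet while a looser component dissolves.

I need to secure the contacts while the cells are intact. When heating ends, I'll divide each flask, including the unheated one. Half gets lysed natively. Half gets 1% formaldehyde for an hour on ice, then 0.1 M glycine and a wash. After fractionating, I'll reverse the crosslinks in sample buffer for 20 minutes at 95°C.

I'll judge each pellet-to-supernatant ratio against unheated cells handled the same way. If the puncta are matched by enrichment only in fixed cells, I'll call the association probably labile.

These conditions come from yeast, and the evidence is slim even there. I'll probe a soluble glycolytic enzyme and cut back the fixation if it starts pelleting.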